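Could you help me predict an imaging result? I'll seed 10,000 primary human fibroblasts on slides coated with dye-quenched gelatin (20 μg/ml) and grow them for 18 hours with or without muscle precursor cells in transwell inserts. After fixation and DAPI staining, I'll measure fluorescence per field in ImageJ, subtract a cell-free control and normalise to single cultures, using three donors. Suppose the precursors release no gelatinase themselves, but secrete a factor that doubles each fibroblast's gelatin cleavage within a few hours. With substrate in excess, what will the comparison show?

The straightforward expectation is that the cocultures will give close to twice the background-subtracted fluorescence of the single cultures. Cleavage relieves the quenching of the dye, and with substrate in excess the signal accumulates roughly in proportion to total gelatin cleaved. The precursors contribute no enzyme, so the extra signal comes from the fibroblasts.

Because you are measuring per field, the thing that could alter this reading is cell number. If the precursors also stimulated proliferation, some of the increase would reflect more fibroblasts. To mimic a doubling of activity, though, the cocultures would need twice as many cells on average throughout the incubation. Primary human fibroblasts typically take a day or more to double, and freshly seeded cells spend several hours attaching and spreading. A mitogen also needs most of your 18 hours to bring additional cells through S phase and into division. Any difference in number should therefore be small and arise late, leaving the new cells little time to cleave gelatin. Even a generous 10 to 20% excess at fixation would add only a few percent to perhaps a tenth to the accumulated signal. Your DAPI images will show the cell numbers in the same fields anyway.

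The timing of the response has a more predictable effect. Gelatin cleaved before the factor acts accumulates at the ordinary rate. As a rough illustration, a three-hour delay followed by 15 hours at double the rate gives 33 units against 18, or about 1.8-fold. A six-hour delay gives about 1.7-fold.

The straightforward expectation holds. With single cultures set to 1, expect the cocultures at roughly 1.7 to 2, with some scatter among the three donors and similar numbers of nuclei per field, reflecting greater gelatin cleavage by each fibroblast.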